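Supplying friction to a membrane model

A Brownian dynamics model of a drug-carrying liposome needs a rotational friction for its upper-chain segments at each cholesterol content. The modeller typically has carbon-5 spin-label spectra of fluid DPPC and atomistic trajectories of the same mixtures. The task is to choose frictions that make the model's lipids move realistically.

Friction must reproduce the unlabelled segment's time once confinement reproduces its order. Compute ⟨P2(u(0)·u(t))⟩, where u is the normalised cross product of that carbon's two C–H bonds. Fit two exponentials plus a plateau. Tune confinement to the plateau, S², then friction to the amplitude-weighted mean decay time.

Expect cholesterol to increase order and leave that time almost unchanged. Copying the label's roughly twofold slowdown exaggerates friction, while narrowing a cone at fixed diffusion makes relaxation too fast. Laboratories disagree on how general this is, so verify your targets with NMR relaxation.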